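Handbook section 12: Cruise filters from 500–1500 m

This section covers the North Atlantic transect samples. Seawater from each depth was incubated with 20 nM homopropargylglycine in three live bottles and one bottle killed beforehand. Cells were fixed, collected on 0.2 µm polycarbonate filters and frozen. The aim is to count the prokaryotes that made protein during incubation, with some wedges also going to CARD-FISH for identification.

1. Leave wedges unembedded, because the customary early agarose coat roughly doubles background after clicking.
2. Click with 5–10 µM fluorescent picolyl azide in fresh copper mixture for 30 minutes in darkness. Standard azide misses about half the detectable cells.
3. Wash, dry, and only then embed for CARD-FISH. Pilot this combination for cell and signal loss, as it remains unvalidated.
4. Dry wedges cell-side down on 3% gelatine-coated slides and peel. Removing the membrane lowers background about threefold, revealing faint cells.
5. Set the threshold so that under 2% of identically processed killed cells score positive.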